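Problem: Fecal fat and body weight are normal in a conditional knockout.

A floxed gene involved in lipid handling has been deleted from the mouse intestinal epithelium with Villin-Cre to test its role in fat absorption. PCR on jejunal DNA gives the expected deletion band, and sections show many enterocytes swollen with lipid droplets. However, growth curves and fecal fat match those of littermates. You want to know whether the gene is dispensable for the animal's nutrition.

Possible cause: Some crypts never recombined, and the normal epithelium they produce may absorb enough for the whole mouse. A deletion band appears even when deletion is partial.

Villin-Cre lines differ in this respect. With floxed Lsd1, expect constitutive Tg(Vil1-cre)20Syr to spare roughly 10-40% of the epithelium and leave mice looking well. Villin-Cre 1000 (JAX 021504) deletes fully, with poor growth and diarrhea.

Remedy:

1. Look up your driver's allele or stock number.
2. Stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts for the target protein. Stroma is the positive control, provided it expresses the protein.
3. Divide positive crypts by crypts scored for each segment and mouse. Accept only values near zero, as no safe threshold is known.
4. If patches recur, change drivers, with JAX 021504 as a first candidate. Cross it to fl/fl mice, then cross Cre-positive fl/+ offspring to fl/fl. A quarter will be knockouts and a quarter Cre-negative fl/fl controls. Repeat the staining before expanding.
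5. Weigh from two weeks of age to cover the move to solid food, and score escape again at necropsy.
6. Cross-check in adults with Villin-CreERT2, giving both genotypes 2 mg of tamoxifen by gavage daily for five days. Validate that driver separately, and allow at least four weeks for old Paneth cells to disappear. Adult deletion may be milder than lifelong loss.

Caution: Compensation is inferred from one gene without a direct driver comparison, and results from other laboratories are mixed, so let staining of your own allele decide. Mosaic animals remain useful for comparing droplets in neighboring mutant and normal cells.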